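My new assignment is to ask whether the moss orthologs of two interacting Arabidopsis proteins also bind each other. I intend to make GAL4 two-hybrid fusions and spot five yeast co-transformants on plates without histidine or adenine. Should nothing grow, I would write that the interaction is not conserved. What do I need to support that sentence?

Five spots cannot support it. Under this selection, some true partners switch on the reporters in only 5–20% of colonies, and the moss pair might too. At 10%, five spots all stay blank about six times in ten. I need roughly 100 colonies patched individually, plus equal numbers of both empty-vector controls, compared by Fisher's exact test. Should a minority rise above background, I will start by trying responder counts on 50–100 colonies for each species' pair. I will write nothing about conservation until the larger test is scored.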